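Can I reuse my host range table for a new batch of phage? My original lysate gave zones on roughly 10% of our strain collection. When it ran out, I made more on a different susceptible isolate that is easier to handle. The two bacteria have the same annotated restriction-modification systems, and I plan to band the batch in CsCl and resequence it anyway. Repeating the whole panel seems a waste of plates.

A host range result belongs to the phage together with the strain that last produced it. Your new batch could stay near 10%, but severalfold changes are possible, even to around 70%, so you need to repeat the panel.

Your checks cannot show that the batches are equivalent. The suspected mechanism is host-dependent methylation, which protects phage DNA from restriction. Ordinary sequencing misses it, CsCl leaves it in place, and gene lists do not reveal methylase activity. Here is what to do.

1. Grow the same plaque-purified phage on both isolates, and label each stock with its producer.
2. Adjust them to equal titre and spot them side by side in triplicate. Record clear, turbid and absent zones.
3. Calculate Dice similarity as 2c/(a+b), where a and b count the strains each stock inhibits and c counts those shared. A value of 1 means identical sets.
4. If you need a forecast meanwhile, use other phages grown on these same two isolates, since one may generally give broader stocks. Otherwise, allow for severalfold change either way.
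5. If the stocks differ, retest after gradient purification to exclude soluble inhibitors. Sequence both to look for mutations and contaminating prophages.
6. Plate dilutions, since concentrated spots can clear without replication. Efficiency of plating is the titre on a test strain divided by that on a common reference strain.
7. Passage each stock through the other isolate. A range that follows the latest host indicates a reversible, non-genetic effect. Compare native DNA modifications before calling it methylation.

The size I quoted rests on limited evidence from concentrated spots, counting turbid ones, with neither productive infection nor methylation established. Treat it as a possibility. If your resistant strains lack the receptor, expect little change.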